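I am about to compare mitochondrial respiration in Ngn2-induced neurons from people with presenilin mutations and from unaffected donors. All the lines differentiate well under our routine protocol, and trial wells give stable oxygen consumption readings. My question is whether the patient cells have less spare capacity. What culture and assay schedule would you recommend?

Most people would keep their usual complete B-27 and assay early, but its antioxidants can conceal the mutants' loss of spare capacity. Instead, switch every line, controls included, to B-27 minus antioxidants on day 5, and make that your main comparison. Measure on days 12 and 20. With added miR-9/9* and miR-124, the deficit may be visible by day 12, while Ngn2 alone can require day 20. Findings differ across laboratories, so keep some wells in complete B-27 to check whether the medium matters for your lines.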